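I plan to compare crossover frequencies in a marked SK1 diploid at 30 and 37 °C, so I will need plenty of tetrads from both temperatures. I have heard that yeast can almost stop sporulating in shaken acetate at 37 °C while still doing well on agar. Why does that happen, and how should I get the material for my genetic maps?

Culture format is the likely cause. However, the liquid procedure also involves acetate pregrowth, washing, dense small cultures and sonication, and any of these, or variation between runs, could contribute. Adopt the entire plate procedure, which should give you three quarters sporulation or better at 37 °C, where liquid gives under a tenth.

Grow the diploid overnight in 5 mL YPD at 30 °C. Spin for two minutes at 2000 rpm, resuspend in 450 µL sterile water, and spread 150 µL on each of three plates (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Make one set per temperature and incubate for ten days. Within three more days, scrape a quarter of each lawn into 1 mL water and count at least 200 cells twice.

Tally four-spored asci separately, since overall efficiency includes incomplete asci. Heat can reduce spore viability, so dissect about 24 tetrads per temperature to judge how many your maps will require. Build both maps from plate-grown tetrads, so that a change of method cannot pass for an effect of temperature.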